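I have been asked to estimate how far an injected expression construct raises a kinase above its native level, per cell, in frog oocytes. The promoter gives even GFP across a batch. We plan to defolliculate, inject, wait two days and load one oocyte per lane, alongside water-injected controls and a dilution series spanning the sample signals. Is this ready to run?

Most people would worry about saturated bands, but the dilution series will show whether I am in the linear range.

What makes me pause is reading a per-cell level off a blot. When a sample merges responders with nonresponders, the ratio understates the first and overstates the second. In fly fat body, a protein can accumulate in a minority of cells even with a driver that gives uniform GFP, so there I would have to stain for the protein and count responders.

That error needs several cells in one lysate, however. An oocyte stripped of its follicle layer is one cell, and each gets its own lane. A poor expresser will appear as a weak band and dilute nobody. I will run the plan as written and divide each oocyte's signal by the control mean.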